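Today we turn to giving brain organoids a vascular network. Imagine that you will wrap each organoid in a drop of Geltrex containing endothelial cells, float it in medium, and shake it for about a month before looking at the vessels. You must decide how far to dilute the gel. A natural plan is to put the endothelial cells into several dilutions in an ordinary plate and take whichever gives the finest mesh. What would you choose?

The plate will tell you to go soft. Human brain endothelial cells make a dense mesh in 40% Geltrex and hardly join up in 80%. But put those cells around a cerebral organoid in 80%, and networks develop on its surface, conceivably because the gel breaks down and deposits them there. Your plate has rejected a concentration that works.

Now think about what else the plate leaves out. Nobody picks up that gel or shakes it. A droplet has to endure both, and even at 60% it breaks easily. Softness does buy you something, since 60% generally gives more branching on organoids, at least in a line that also makes vessels unaided. Going up to 95% in such a line gives wide, sparse, interrupted vessels. So 80% is a practical balance between branching and handling.

For each organoid, mix 20 µL of cold Geltrex with 5 µL of cold suspension holding 50,000 cells. Begin there whatever the plate says, and dilute further only when softer droplets both survive in your hands and give better networks on the organoids themselves.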